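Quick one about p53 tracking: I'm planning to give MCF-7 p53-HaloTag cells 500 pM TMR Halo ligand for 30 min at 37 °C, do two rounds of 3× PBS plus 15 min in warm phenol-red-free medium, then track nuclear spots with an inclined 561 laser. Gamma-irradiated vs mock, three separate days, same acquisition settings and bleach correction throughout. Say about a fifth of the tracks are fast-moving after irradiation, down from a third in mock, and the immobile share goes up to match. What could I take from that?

The signal begins as TMR ligand entering the cell and bonding covalently to HaloTag. At 500 pM, only a small share of the protein is labelled, as single-molecule tracking requires. Unreacted dye could remain and add tracks, but the low dose and two warm washout periods should remove most of it, and free dye generally moves too quickly to form trackable spots.

The labelled protein can then be degraded. This matters because p53 turns over in tens of minutes in unstressed cells and is stabilised by irradiation, so mock cells could contain proportionally more fluorescent fragments. To explain a fall from a third to a fifth, these would need to make up roughly a sixth of mock tracks and disappear after irradiation. The proteasome mostly yields short peptides, which would be as hard to track as free dye, so that much would require a persistent, largely intact tag fragment. Removing such a contaminant would also raise the slow and immobile shares proportionally, whereas here the gain goes to the immobile class. This explanation is therefore unlikely.

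Finally, molecules become tracks. Fast ones blur or leave the focal plane, so they are detected differently from bound ones, and bleach correction does not fix that. The bias is shared between conditions, however, and mainly affects the absolute percentages. More p53 after irradiation could crowd the images, but as long as spots remain well separated, mislinking should be minor, and it tends to create false long jumps rather than immobility.

The reasonable reading is that irradiation shifts about 13 percentage points of tracked p53 from fast movement to an immobile state, consistent with increased chromatin binding after DNA damage. This applies to the tagged protein at the time examined. It does not by itself distinguish more frequent binding from longer binding, or show that the sites are p53 response elements.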